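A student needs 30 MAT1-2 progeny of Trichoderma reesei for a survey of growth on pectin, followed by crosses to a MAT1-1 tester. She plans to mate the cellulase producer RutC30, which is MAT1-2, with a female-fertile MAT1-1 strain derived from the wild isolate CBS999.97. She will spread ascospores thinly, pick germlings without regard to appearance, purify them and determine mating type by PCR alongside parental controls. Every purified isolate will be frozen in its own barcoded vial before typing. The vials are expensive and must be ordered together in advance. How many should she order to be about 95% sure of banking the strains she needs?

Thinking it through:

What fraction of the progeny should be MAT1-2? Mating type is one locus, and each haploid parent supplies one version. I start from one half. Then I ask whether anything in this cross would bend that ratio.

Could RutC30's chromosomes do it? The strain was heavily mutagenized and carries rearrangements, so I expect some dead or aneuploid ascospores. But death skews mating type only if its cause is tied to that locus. Do I know that it is not? No. By starting from one half, I have quietly assumed that both types survive equally well. That is a fair default for wild parents with matching chromosomes. With a mutagenized, rearranged parent, it is untested. Picking without regard to appearance cannot help, because she can pick only what lives.

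Which way would the ratio move? Reasoning cannot tell me. The answer comes from limited experimental evidence on these two strains: MAT1-2 is the scarce type, at roughly a quarter of viable progeny. Death of spores with unbalanced chromosomes is a possible cause, but it has not been shown. I would not carry that fraction over to other parents.

What does this do to her order? Every isolate takes a vial before she knows its type. An even ratio would call for about 74 vials, and those would hold only around 20 MAT1-2 strains. At a quarter, she needs 120 on average and about 155 to be 95% sure of 30.

Is that enough margin? The fraction is only approximate, and she cannot top up the order. She should order about 175 vials. If time allows, typing a pilot of 50 to 100 unselected isolates straight from plates would confirm the deficit without using any vials.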